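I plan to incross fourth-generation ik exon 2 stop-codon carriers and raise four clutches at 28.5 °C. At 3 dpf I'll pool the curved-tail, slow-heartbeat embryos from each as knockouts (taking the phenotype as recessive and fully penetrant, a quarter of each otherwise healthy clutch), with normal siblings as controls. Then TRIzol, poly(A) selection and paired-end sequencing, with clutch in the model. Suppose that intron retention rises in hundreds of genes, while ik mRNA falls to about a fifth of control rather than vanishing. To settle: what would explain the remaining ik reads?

A premature stop codon does not prevent transcription. The mutant message is still made and polyadenylated, and nonsense-mediated decay then removes most of it. Decay is rarely complete, so poly(A) selection will capture both newly made transcripts and those that escape. A fifth of control is an ordinary residual level.

Since the embryos are sorted by appearance, could the reads come from siblings included by mistake? To supply the whole signal, these would have to make up roughly a fifth of each mutant pool. That is implausible with a distinctive, fully penetrant phenotype in otherwise healthy clutches. Maternal wild-type mRNA is also an unlikely main source, because by 3 dpf it should have been largely degraded and diluted by zygotic RNA.

About two thirds of the normal siblings will be heterozygous, so the control pool itself has less ik mRNA than pure wild type. Assuming no compensation, a fifth of that control corresponds to roughly 15% of the wild-type level. The residual reads covering the mutation should carry the stop allele almost exclusively. With translation ending in exon 2, these messages are not expected to supply normal Ik, and widespread intron retention fits the loss of this spliceosomal protein.

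**The remaining reads are best explained by stop-containing ik transcripts that have escaped, or not yet undergone, nonsense-mediated decay.** They are fully compatible with the pooled embryos being knockouts.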